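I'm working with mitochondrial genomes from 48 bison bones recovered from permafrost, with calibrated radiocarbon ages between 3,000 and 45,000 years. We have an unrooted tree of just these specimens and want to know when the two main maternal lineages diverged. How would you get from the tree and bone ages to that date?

Most people root by root-to-tip regression, through TreeTime or rtt before node.dating, but this counts shared branches as independent evidence and can select the wrong root. Expect diagnostic failures up to about two-fifths of the time even with steady rates, against a few percent if root and dates are fitted together.

Instead, give LSD your tree, sequence length and ages expressed as dates, and enable root search across all branches. BactDating and treedater are alternatives. Those figures reflect simulations of much shorter timescales, so verify your fit with DiagnoDating's predictive and residual checks.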